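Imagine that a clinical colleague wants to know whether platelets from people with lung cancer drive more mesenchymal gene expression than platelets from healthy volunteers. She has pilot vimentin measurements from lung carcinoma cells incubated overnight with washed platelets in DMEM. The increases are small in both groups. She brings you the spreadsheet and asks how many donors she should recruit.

Hold off on that calculation, because her medium may be shrinking the effect. Its calcium probably activates platelets before they reach their target. Have her add EGTA just ahead of the platelets, testing small steps from zero to 3.5 millimolar. Around two, matching DMEM's calcium, induction may strengthen. Past three, it can practically disappear. She should take the dose with the best induction that leaves baseline, attachment and a TGF-β control unaffected. The evidence is thin, so that comparison with zero matters. Then she can redo the pilot and calculate recruitment.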